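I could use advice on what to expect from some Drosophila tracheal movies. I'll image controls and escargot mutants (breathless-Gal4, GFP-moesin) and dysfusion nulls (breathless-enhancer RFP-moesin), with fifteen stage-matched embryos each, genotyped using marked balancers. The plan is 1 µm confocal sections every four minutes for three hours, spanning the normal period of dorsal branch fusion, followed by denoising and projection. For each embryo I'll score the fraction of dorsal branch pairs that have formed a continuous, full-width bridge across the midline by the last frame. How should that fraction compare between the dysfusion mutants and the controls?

The expectation follows from where Dysfusion acts. It is a fusion-cell transcription factor needed for the adhesion and remodelling that join partner branches. Branchless-guided outgrowth is largely preserved without it, so mutant branches should still approach the midline and extend filopodia, but rarely establish a stable junction.

Scoring fusion with moesin reporters is grounded in wild-type tracheae, where a broad actin-labelled connection reliably precedes a joined tube. It assumes that visible continuity means attachment, since moesin does not report an open lumen. Mutant tips could touch without joining, or overlap in projection. To erase the difference, however, most failed pairs would have to mimic a full-width bridge in the last frame. Thin filopodial contacts do not meet that criterion, and the 1 µm sections and preceding frames can resolve most chance overlaps. The score should therefore remain informative in these mutants, with only occasional false positives.

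The method also assumes comparable visibility, and directly driven RFP-moesin may be dimmer or bleach differently from Gal4-amplified GFP-moesin. That could matter for counting fine filopodia, but a full-width bridge is a much larger, superficial structure. If the neighbouring stalks remain clear at the end, the reporter is unlikely to conceal it. RFP-labelled heterozygous siblings offer a convenient check.

The dysfusion mutants should thus have a much lower bridged fraction than controls. As a rough expectation, most control pairs will have joined by the final frame, against few or none in the nulls. The mutant movies should show tips approaching, probing and sometimes touching, without consolidating those contacts into a lasting, full-width bridge.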